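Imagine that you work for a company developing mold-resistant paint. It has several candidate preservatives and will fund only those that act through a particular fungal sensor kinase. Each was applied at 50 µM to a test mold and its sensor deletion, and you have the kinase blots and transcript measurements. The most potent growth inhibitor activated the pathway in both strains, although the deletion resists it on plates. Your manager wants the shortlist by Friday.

Begin by dividing the test concentration by each compound's wild-type IC90, the concentration that reduces growth by 90%. Suppose one has an IC90 of 25 µM and another of 0.5 µM. The same 50 µM treatment is twice the IC90 for the first and a hundred times the IC90 for the second.

Why does that affect the shortlist? A drug can need its sensor near the inhibitory dose yet partly bypass it in large excess, as fludioxonil can. If you reject everything that activates the mutant, you risk losing your best candidate simply because its potency put it furthest into excess.

So retest both strains with vehicle and about 1, 10 and 100 times each compound's own IC90, comparing each strain with its own baseline. Keep compounds that leave the mutant flat at the lowest doses that clearly activate wild type. Confirm with osmotic shock that the mutant can still signal, and record growth resistance separately. A hundredfold excess is no universal boundary, so give your manager the measured range of sensor dependence for every candidate.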